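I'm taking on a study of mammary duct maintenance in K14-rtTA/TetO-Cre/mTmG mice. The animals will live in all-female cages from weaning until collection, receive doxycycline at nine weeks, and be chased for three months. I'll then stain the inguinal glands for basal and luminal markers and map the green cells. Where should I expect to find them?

A long chase with an irreversible label makes me think about residual activity, since even a flicker from a supposedly silent gene is preserved. With this driver, small luminal clones can appear without doxycycline, probably through promoter leak, and be mistaken for basal offspring. That is why lactating glands must be judged against never-induced ones at the same stage.

But that labeling arises with pregnancy, and these females will never be mated. In adult virgins the driver labels the basal layer, and basal cells maintain their own lineage. I expect green basal cells around a red luminal layer. I'll run the study as written and map the labeled cells in the usual way.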